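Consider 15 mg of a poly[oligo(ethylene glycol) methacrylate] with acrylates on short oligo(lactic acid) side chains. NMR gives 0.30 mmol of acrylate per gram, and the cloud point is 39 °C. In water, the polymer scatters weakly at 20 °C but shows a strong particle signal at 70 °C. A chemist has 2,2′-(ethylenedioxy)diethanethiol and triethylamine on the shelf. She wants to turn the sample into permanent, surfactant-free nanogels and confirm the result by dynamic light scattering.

Begin with the source of the signal. Above the cloud point, chains lose water and gather into strongly scattering particles, whether or not bonds join them. Hot diameter therefore cannot establish crosslinking.

Bond formation depends on the local concentrations of acrylate, thiol and base. When chains collapse from water, the acrylates enter the particles, while small soluble reagents can remain outside. Correct proportions in the flask then need not produce a network, and dithiol added later would presumably face the same obstacle.

It follows that all three components should arrive together as the particles form. Precipitating them from one tetrahydrofuran (THF) solution provides that opportunity.

1. Each dithiol can consume two acrylates, so use 0.5 × 0.015 g × 0.30 mmol/g = 2.25 µmol, or 0.41 mg.
2. Dilution limits premature reaction, so dissolve the polymer in 30 mL of THF. Just before use, add 0.41 mL of a 1 mg/mL dithiol stock in THF, followed by catalytic triethylamine.
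3. Collapse must be immediate, and salt enlarges particles, so add the mixture dropwise to 90 mL of rapidly stirred deionized water already at 70 °C.
4. Bonding takes time, so maintain that temperature for two hours. THF boils at 66 °C and needs about an hour to evaporate, so vent the vessel in a fume hood.
5. Only a network survives rehydration, so measure diameter and intensity hot, cold and reheated. Reversible swelling indicates nanogels. Near-background scattering means that the acrylate content needs rechecking and the reagent loadings need varying.
6. Scattering treats a cluster as one object, so inspect the morphology by cryogenic electron microscopy if possible.

The location of the reagents is inferred, late addition is untested, and experience extends to only one copolymer. Treat the amounts as initial values and let step 5 judge them.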